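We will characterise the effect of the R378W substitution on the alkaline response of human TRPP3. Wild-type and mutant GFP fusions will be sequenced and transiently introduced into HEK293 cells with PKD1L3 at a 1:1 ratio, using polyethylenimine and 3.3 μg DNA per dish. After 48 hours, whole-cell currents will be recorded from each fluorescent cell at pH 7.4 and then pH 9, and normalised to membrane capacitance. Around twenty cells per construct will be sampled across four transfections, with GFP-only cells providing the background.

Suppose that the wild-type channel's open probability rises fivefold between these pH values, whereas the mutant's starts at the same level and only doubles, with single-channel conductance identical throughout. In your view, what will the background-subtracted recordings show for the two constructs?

Whole-cell current is the product of channel number, open probability and single-channel current. Equal DNA does not guarantee equal channel numbers, and R378W could alter delivery to the membrane, which normalising to capacitance would not correct. However, each cell is recorded at both pH values, and its channel number should change little during a brief solution exchange. Surface expression therefore cancels from the ratio of current at pH 9 to current at pH 7.4. A mutant with half as many surface channels would give half the current at both values and still double. With conductance unchanged and background removed, the fold response at a given voltage follows open probability.

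The recordings should show current density rising about fivefold for wild type and about twofold for R378W. If surface expression is similar, the two will start at the same level and the mutant will reach about 40% of the wild-type density at pH 9. The blunted fold response will appear whether or not expression matches.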